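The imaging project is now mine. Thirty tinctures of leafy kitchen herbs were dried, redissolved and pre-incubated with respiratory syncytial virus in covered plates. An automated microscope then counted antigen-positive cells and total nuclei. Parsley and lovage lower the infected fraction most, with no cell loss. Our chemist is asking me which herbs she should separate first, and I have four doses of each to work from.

Could parsley simply contain the most pheophorbide A? This chlorophyll remnant is commonplace, and a trace can account for all the inhibition of an enveloped virus, covered plates notwithstanding. That hasn't held uniformly across labs, so I must test it here.

I'll image a pure-pigment dilution series under our screening conditions and have every tincture quantified against the standard by HPLC at 650 nm. Dose times pigment fraction locates each sample's expected inhibition on my curve. After diluting any with saturated predictions, I'll send her the strong inhibitors that significantly surpass expectation.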